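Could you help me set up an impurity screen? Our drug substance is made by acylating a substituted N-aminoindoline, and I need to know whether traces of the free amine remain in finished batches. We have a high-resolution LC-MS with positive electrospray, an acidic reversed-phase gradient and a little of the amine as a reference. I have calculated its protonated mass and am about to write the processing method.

Put two masses in that method: your [M+H]⁺ and that value minus 2.01565. An amine of this kind can lose two hydrogens, possibly in the source, leaving so little at the expected mass that a contaminated batch passes.

1. Extract the two ions separately, starting at ±0.003 Da. Indapamide impurity C is best sought at 147.0917, with 149.1073 as support, but that is a narrow precedent, so treat your candidates equally.

2. Record a full scan of freshly dissolved reference at low collision energy. Then spike the drug substance and select the ion with the best reproducible signal-to-noise ratio. Do not demand the weaker ion at trace levels.

3. Assign peaks by retention time, running the corresponding aminoindole too if you can. Once protonated, it has the same formula as your lighter ion. Coeluting traces of matching shape suggest oxidation after the column, while a separate peak suggests another compound.

4. Verify that response and ion ratio hold across concentrations, matrices and the injection sequence.

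Keep measuring the acylated drug as [M+H]⁺.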